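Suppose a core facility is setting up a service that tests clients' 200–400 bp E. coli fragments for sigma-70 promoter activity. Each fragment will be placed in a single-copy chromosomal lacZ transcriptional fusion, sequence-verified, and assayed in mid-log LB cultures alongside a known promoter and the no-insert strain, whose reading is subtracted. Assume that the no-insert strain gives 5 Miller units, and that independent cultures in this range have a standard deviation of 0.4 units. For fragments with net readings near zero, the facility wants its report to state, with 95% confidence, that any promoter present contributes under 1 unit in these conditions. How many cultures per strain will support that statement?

With n cultures per strain, the net reading has a standard error of 0.4 × √(2/n). The one-sided 95% margin is 1.645 times this, or 0.93 units for one culture and 0.47 for four. Four cultures would therefore place the difference between strains below 1 unit whenever the observed net reading was under about 0.5.

That difference equals the promoter's contribution only if the 5 units of background are unchanged by inserting the fragment. Any part due to light scattering or spontaneous substrate hydrolysis should be the same in both strains and will cancel. However, a properly blanked strain lacking lacZ reads close to zero, so much of the 5 units probably represents real enzyme, made from transcripts entering from upstream or starting near the cloning site.

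Upstream transcripts must cross an extra 200–400 bp in each test strain. An arbitrary E. coli fragment may contain an intrinsic terminator, permit Rho-dependent termination when untranslated, or change the stability of the message. A fragment that cuts the background from 5 units to 2 while supplying 3 units from its own promoter gives a net reading of zero, despite having three times the stated limit. Even a 20% loss of background uses up the entire allowance. Sequence verification and the known promoter do not test for this, and further cultures only measure the same misleading difference more precisely.

No number of cultures supports the statement with this design, because there is a real risk that lost background conceals a weak promoter. The facility should insulate the reporter with strong terminators upstream of the insertion site and confirm that the no-insert strain reads well below 1 unit. Replication can then be set from the scatter in that strain, with the claim made only when the upper confidence limit on a fragment's unsubtracted activity is below 1 unit.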